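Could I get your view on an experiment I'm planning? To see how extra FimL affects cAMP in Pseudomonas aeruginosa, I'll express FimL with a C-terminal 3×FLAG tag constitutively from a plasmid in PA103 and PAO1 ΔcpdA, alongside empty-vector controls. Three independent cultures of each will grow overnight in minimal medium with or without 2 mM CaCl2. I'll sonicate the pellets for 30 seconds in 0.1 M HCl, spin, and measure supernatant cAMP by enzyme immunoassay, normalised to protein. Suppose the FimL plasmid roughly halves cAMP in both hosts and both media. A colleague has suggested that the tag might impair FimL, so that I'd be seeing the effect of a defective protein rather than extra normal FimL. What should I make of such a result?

I start with what separates the FimL cultures from the empty-vector ones: extra FimL, the tag, and the burden of making the protein. Both hosts still have their own fimL gene, so a tag that merely inactivated the plasmid copy should leave cAMP about where it was. To halve it, the tagged protein would have to interfere actively, for instance by holding a partner in an unproductive complex. That can happen, but it requires a small tag to spoil one function while sparing binding, and nothing here suggests that. Nor does a fall imply a defect. FimL supports cAMP synthesis through protein interactions, and too much of a normal connector can separate its partners into incomplete complexes.

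Next I ask whether extraction and normalisation really cancel. Brief sonication in acid may not recover everything, and acid leaves much protein insoluble, but both groups get the same treatment. The plasmid would have to halve cAMP recovery relative to protein, or double the measured protein per cell, in two strains and two media. FimL itself is very unlikely to add that much protein. A severe growth burden could shift overnight cAMP, but I'd expect that to be apparent in the growth of the cultures, and similar final densities would make it a poor explanation.

I would therefore read the result as showing that excess FimL lowers intracellular cAMP, with or without added calcium. Because the fall persists in ΔcpdA, it doesn't require that phosphodiesterase, and reduced synthesis is the likeliest cause. It doesn't mean that FimL is an inhibitor at its native level. I'd describe the construct as FimL-3×FLAG and, if your colleague wants the point settled, repeat one comparison with untagged FimL, which I expect would lower cAMP too.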